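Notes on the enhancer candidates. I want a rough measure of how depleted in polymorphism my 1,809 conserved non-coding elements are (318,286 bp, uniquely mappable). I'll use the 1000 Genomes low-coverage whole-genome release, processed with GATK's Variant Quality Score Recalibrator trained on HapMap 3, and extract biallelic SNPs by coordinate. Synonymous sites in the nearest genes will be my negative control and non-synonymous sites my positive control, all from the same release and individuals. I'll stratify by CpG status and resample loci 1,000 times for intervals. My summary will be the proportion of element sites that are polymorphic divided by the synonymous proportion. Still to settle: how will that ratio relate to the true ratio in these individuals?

The recalibrator learns what real variants look like from read-level annotations, such as quality by depth, mapping quality and strand bias, then scores every candidate on those features. Could training on HapMap make it under-call non-coding DNA? That would require real variants in my elements to look technically worse than synonymous ones. Coding status is not an input, most HapMap sites are themselves non-coding, and my elements are uniquely mappable and share the same whole-genome data as the controls. I see no route to a substantial bias there.

Low coverage misses many very rare variants, so both proportions will be underestimated, but most of that loss cancels on division. Constrained sites carry somewhat more of their variation as rare alleles, leaving a small downward shift, at a rough guess 5–10% of the ratio.

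The measured ratio should therefore be close to the true one, and good enough for a rough measure. A value well below one, holding within CpG strata and across resamples, will mean real depletion. I'll proceed as planned.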